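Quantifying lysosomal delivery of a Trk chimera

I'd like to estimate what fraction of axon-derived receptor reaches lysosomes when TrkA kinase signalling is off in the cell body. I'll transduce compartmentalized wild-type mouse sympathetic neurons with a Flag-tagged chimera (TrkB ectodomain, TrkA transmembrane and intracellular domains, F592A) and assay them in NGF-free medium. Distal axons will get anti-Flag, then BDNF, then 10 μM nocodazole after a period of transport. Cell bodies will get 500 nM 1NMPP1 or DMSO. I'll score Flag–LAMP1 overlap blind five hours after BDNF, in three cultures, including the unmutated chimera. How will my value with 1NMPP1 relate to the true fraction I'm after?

Your neurons retain their own TrkA, which 500 nM 1NMPP1 won't inhibit, so I first considered whether signalling would really be off. That receptor would need to be substantially activated, but BDNF is not a TrkA ligand and your medium lacks NGF. Sympathetic neurons also have very little TrkB, and BDNF binding to p75 doesn't substitute for TrkA activation. Some ligand-independent activity is possible, but it is unlikely to sustain signalling on the chimera's endosomes. The unmutated chimera will show whether the drug affects sorting independently of F592A.

Nocodazole could itself hinder lysosomal delivery if it reached the cell bodies. Confined to distal axons with the fluidic gradient maintained, it should mainly stop further arrivals, giving you a reasonably defined cohort to follow.

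The readout is the more relevant limit. LAMP1 also marks some late endosomes, which raises apparent lysosomal delivery, while label that has already been digested disappears and lowers it. These errors needn't cancel. Given that transport and sorting use up part of your five hours, I would expect much of the delivered antibody to remain detectable, although a marked fall in total somatic Flag signal with 1NMPP1 would make your value a lower bound.

Your value should be a reasonable estimate of the fraction of axon-derived receptor in LAMP1-positive late endosomes and lysosomes at five hours with its kinase inhibited. Endogenous TrkA should not appreciably bias it. Report it in those terms, since it doesn't measure cumulative degradation.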